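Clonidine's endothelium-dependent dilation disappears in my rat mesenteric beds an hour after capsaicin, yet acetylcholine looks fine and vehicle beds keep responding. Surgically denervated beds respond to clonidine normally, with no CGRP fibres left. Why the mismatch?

Probably because capsaicin releases a surge of CGRP before silencing the nerves, and that can suppress endothelial NO production well after washout. Denervated beds get no such surge during the experiment. Clonidine's dilation depends heavily on NO, whereas acetylcholine can fall back on hyperpolarization and prostanoids.

1. Give CGRP8-37 (300 nM to 1 µM) from 15 minutes before and throughout capsaicin. It should preserve clonidine's response. Verify desensitization and antagonist washout.
2. Give capsaicin to denervated beds. They should be unaffected, and a loss would point to a direct endothelial action, in which case lower the concentration.
3. Check nitroprusside at matched tone to confirm that the muscle still responds to NO.
4. Isolate acetylcholine's NO component in companion beds with 10 µM indomethacin and 70 mM KCl (replacing sodium). It should shrink after capsaicin.

For studying clonidine without sensory input, use denervation or a CGRP antagonist alone.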